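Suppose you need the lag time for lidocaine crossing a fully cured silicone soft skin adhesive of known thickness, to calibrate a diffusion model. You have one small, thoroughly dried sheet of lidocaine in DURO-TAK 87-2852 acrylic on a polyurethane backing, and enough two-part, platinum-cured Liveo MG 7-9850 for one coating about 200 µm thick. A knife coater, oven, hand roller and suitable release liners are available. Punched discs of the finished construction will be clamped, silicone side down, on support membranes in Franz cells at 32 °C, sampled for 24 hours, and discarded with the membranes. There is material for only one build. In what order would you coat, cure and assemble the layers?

The construction needs a drug-loaded acrylic against a silicone layer that is fully cured and of known thickness. Coating the liquid silicone directly onto the acrylic is risky, because lidocaine's amine can inhibit the platinum catalyst, and the oven would drive drug into the layer. The usual answer is therefore to cure the silicone separately on a liner, laminate it to the acrylic, and punch discs.

Suppose you did that well and the lag time still proved useless. The likeliest cause is that diffusion began at lamination. The familiar relation, lag time equals thickness squared divided by six times the diffusion coefficient, assumes an initially drug-free barrier. For 200 µm, an illustrative coefficient of ten to the minus seven square centimetres per second gives about eleven minutes, and one ten times smaller gives about two hours. Ordinary bench handling could consume much of that, and overnight storage could load the layer entirely. This risk is large enough to determine the assembly order.

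Other worries matter less. Both adhesives are tacky, so light rolling should give contact without heat or a long dwell. A weak bond between them is tolerable because the discs are clamped and never peeled off for reuse. The acrylic is thoroughly dry, so residual solvent is unlikely to interfere. The support membrane adds some resistance, but a thin, open, well-wetted one should add little.

I would knife-coat the mixed silicone onto a compatible release liner, cure it fully in the oven away from the lidocaine, cool it and measure its thickness. Keep it separate from the acrylic until the cells are filled and at 32 °C. Then, one cell at a time, roll a piece of acrylic onto a piece of silicone, punch the disc, remove the liner and clamp it silicone side down on its membrane immediately. Record first contact between the adhesives as time zero, along with the mounting delay, and sample every few minutes at first. I am confident in this order, though less sure that the lag will be long enough to measure precisely.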